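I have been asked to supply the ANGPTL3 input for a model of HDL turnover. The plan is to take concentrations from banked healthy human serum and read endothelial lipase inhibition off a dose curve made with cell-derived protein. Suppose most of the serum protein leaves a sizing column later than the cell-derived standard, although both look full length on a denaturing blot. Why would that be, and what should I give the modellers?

That is the pattern I should expect. Cultured cells release mainly trimer, while full-length monomer is the leading form in healthy serum. Denaturation erases the difference. Where the monomer comes from is unknown: it might circulate, or it might form during clotting or storage.

Mutants unable to trimerise lose most or all of their inhibition, so serum monomer is probably inactive as well. Putting total concentrations onto a trimer dose curve could therefore build a large overestimate into the model.

My main job is to replace that input. I will capture with biotinylated 1G12 on streptavidin Meso Scale Discovery plates and detect with ruthenium-labelled 1G12. A lone chain spends its single epitope on capture and is barely seen. I will use verified trimer standards and samples matched for feeding state. ANGPTL3/8 inhibits about equally well, so it needs its own measurement.

Should I need a different clone, I will add wild-type trimer and monomeric L124A to separate serum portions and separate each by size. Total signal must rise in different peaks, with a clear same-antibody rise for wild type alone. Anything else means fixing the reagents.

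Next I will run our existing assay and the trimer assay on unspiked samples from each donor group against one trimer calibrator. Agreement lets us keep ours. A large excess means supplying trimers separately, though fragments could account for some of it.

Before trusting the bank, I will split new draws into plasma for immediate assay and serum for storage, checking recovery of added trimer. A greater trimer share in plasma sends me to fresh plasma. Matching shares would weigh against storage loss but would not establish that monomer circulates.

The assay may overlook heavily cleaved trimers and has not been validated to predict inhibition in people. I will hand over trimers and ANGPTL3/8 as two inputs and label the calculated inhibition as a model assumption.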